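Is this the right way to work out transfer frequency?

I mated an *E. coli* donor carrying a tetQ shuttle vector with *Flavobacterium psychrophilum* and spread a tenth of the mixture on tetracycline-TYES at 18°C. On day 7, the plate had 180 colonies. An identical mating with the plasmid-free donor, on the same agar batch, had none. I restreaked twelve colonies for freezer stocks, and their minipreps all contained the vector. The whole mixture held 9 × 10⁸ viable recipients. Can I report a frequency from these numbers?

Yes, the ordinary calculation applies.

Tetracycline counts in this species become misleading when recipients without the plasmid grow through the selection. They can form hundreds of colonies by days 6–7, which looks just like a good mating. When that happens, however, the colonies also appear after mating with a plasmid-free donor. Your plasmid-free mating was still blank on day 7, with matching cells and agar, so that background is absent here. Your minipreps agree.

Multiply the colony count by the fraction confirmed, then divide by the number of viable recipients you plated:

Frequency = (180 × 12/12) / (0.1 × 9 × 10⁸) = 2 × 10⁻⁶ transconjugants per recipient.

Report that value with the tetracycline concentration, the scoring day and the blank control, and say that it comes from one mating. Changing to a gentamicin marker is useful when tetracycline lets recipients through, but you have no reason to rebuild this vector. Keep your selection as it is and carry on with the stocks you made.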